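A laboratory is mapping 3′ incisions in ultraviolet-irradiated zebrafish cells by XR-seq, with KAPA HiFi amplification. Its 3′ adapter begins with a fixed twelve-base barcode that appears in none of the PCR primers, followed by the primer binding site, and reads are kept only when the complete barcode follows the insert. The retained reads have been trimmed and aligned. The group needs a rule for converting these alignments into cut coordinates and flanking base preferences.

Each read originates in a fragment released by two incisions around a lesion. Ligation joins the fragment's last nucleotide to the adapter, and trimming recovers that junction. The read end therefore marks the cut, provided the adapter arrived by ligation.

That condition can fail when a primer anneals to adapter-like bases inside an unligated fragment. The primer supplies the apparent adapter, and trimming removes real insert bases. Such libraries show the adapter's first three bases enriched just downstream, especially for short reads, and matching reads must be discarded.

Here, however, every retained read carries twelve barcode bases that no primer could supply. Its junction came from ligation, so the usual rule follows.

For an alignment spanning inclusive coordinates s to e, the 3′ cut lies between e and e + 1 on the plus strand, or between s − 1 and s on the minus strand. Count these cuts, reverse-complement minus-strand flanks, and divide each positional base frequency by its background frequency. Filtering on the downstream triplet would only remove genuine incisions.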